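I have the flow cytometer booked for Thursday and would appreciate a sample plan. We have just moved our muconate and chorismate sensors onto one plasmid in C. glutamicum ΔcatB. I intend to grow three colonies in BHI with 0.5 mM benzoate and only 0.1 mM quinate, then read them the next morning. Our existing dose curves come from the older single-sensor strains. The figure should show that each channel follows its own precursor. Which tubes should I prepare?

Most people would start with a quinate-only tube, see no muconate signal, and declare the channels independent. That control misses amplification, which shows only when benzoate is present too. Even your low quinate dose can cause it, with no conversion to muconate.

Before Thursday, retitrate both precursors in the new strain, as combining sensors may shrink their ranges. Confirm that your doses are unsaturated and allow good growth.

Then split each colony's culture four ways: unfed, benzoate, quinate and both. Record both channels in all twelve tubes. For each colony, take the mean muconate signals and work out E = (F_both − F_quinate)/(F_benzoate − F_unfed). Independence predicts 1, but I expect consistently higher values. The evidence is too narrow to say how much higher.

If so, try less quinate and test your old muconate-only strain, where the effect should remain. To remove it, knock out qsuB, whose enzyme routes quinate carbon into protocatechuate. Repeat the twelve tubes and redo both dose curves, because the chorismate response will probably grow. Label the figure as fluorescence unless you also measure muconate chemically.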